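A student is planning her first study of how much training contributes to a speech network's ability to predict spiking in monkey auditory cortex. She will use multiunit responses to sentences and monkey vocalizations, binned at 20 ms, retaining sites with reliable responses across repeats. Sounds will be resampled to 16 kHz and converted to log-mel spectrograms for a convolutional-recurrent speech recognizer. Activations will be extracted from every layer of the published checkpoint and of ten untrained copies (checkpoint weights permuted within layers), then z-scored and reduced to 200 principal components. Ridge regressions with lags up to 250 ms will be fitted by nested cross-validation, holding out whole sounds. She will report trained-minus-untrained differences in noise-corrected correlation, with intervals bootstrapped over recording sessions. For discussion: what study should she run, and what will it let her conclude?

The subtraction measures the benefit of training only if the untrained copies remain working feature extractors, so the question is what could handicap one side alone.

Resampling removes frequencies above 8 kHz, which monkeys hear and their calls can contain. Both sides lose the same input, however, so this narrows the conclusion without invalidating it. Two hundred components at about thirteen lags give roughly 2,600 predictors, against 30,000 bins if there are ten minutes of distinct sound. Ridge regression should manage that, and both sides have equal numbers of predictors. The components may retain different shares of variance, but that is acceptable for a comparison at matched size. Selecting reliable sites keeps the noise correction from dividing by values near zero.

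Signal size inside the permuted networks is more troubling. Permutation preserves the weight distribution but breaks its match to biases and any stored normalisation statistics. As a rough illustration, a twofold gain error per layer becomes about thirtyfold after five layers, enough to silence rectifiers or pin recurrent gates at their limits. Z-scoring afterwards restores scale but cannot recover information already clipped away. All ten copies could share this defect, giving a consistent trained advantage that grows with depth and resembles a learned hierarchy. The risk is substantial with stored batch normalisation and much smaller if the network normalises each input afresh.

Why use permuted weights at all, then? The choice assumes that erasing their arrangement undoes training, which seems safe because the architecture and every weight value are matched. But those values are themselves products of training, typically larger than at the start. Any information lost by scrambling them gets counted as a benefit of learning. Her question calls for the network as it stands before training.

She should use ten seeds of the default initialisation, loading no checkpoint weights or normalisation statistics. To confirm that these pass on the stimulus, she should check that their early layers roughly match a log-mel regression with the same 250 ms of lags. Trained minus freshly initialised scores will then estimate what training adds for this network and these sounds.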